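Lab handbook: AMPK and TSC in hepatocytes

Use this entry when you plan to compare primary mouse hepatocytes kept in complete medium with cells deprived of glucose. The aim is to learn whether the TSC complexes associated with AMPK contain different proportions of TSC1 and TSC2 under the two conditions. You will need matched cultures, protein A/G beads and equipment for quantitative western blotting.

1. Use an antibody against total AMPKα as bait. Precipitating a TSC subunit can miss a change in the kinase-bound pool: CBAP knockout raises TSC1 in Akt pulldowns from Jurkat cells and leaves subunit pulldowns unaltered. The same advantage has not been established for AMPK, so this is our starting choice, checked in step 3.
2. Lyse both cultures in the same cold buffer, chosen to preserve the interaction. The mixture of 1% Triton X-100 and 1% deoxycholate suits Akt, but AMPK may need something milder.
3. Include IgG, because only TSC recovered above background can be interpreted. If cells allow, add a TSC2 pulldown to show how the whole pool behaves.
4. Probe each eluate for AMPKα, TSC2 and TSC1. Calculate TSC1/TSC2 to follow composition and TSC2/AMPKα to follow binding.
5. Record altered composition when the first ratio moves and the second holds. Record reduced binding when both subunits decline together. Take the answer from the AMPK eluate, since that is the pool you asked about, even when the TSC2 pulldown is flat.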